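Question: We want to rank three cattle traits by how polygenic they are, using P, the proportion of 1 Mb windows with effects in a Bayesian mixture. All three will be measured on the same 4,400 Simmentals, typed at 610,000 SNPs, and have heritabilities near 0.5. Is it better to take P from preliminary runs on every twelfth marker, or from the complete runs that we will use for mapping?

Best answer: Unequal sample sizes are the usual objection to such rankings, but your traits share the same animals. More troubling is that you are measuring complexity with a model far richer than its data. The measure can then reflect the model's flexibility, probably because surplus predictors fit chance variation.

With hundreds of SNPs per window and only 4,400 records, a common-variance fit could push all three proportions towards one and erase real differences. Separate variances for each window would keep all three near their initial values, so identical starts would give another false tie.

Use the preliminary runs, making sure that the roughly 50,000 markers are evenly spaced. For each trait, fit a common variance with ten SNPs expected per included window, starting from 0.04 and from 0.4. Before ranking, check that simulated traits with different known proportions come out correctly on your genotypes, since recovery is untested for real traits, rare variants and major genes. Compare the pilot estimates with their credible intervals, then fix each trait's P at its pilot mean for full-density mapping, with two SNPs expected per included window and a new variance prior.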